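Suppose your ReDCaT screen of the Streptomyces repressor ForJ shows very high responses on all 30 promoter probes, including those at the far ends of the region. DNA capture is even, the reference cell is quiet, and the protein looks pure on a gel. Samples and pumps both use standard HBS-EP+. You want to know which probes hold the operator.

Expect this pattern when ForJ, which has one cysteine per monomer, is oxidized. It then responds strongly on every probe, and standard HBS-EP+ supplies no reductant to bring out the specific sites. The run therefore cannot show that ForJ lacks a sequence preference, and choosing the tallest signals is no way to locate its operator.

Repeat the probe set using the same protein batch, once in plain buffer and once with fresh 1 mM DTT in both the running buffer and the dilutions. Align the probes that stay positive with DTT, and include it in all further mapping.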